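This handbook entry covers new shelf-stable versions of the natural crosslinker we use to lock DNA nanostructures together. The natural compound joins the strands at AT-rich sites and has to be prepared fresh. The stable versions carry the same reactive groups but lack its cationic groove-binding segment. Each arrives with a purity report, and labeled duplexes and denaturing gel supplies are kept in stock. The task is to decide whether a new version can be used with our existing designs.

Testing only the native site is customary, but it can make a redirected crosslinker look inactive.

1. Include matched duplexes with single and double GC substitutions, because the missing segment may have both attracted AT sites and excluded GC sites. Losing it can reverse the preference.
2. Run both compounds in one buffer below saturation, since saturation hides differences.
3. Rank crosslinked/(crosslinked + uncrosslinked) intensity separately for each compound, because effective doses differ.
4. Approve only matching rankings and mapped reaction sites, including rejected sequences. Reversal is sparsely documented, so check each version.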